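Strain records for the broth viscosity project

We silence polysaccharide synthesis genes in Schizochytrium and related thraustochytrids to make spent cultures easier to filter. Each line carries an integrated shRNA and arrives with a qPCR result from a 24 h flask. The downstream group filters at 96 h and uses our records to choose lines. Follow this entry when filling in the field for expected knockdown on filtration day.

1. Do not copy the flask result into this field. Schizochytrium gradually regains target expression during a run, even if the promoter's own transcript is stable.

2. Record the species and whether it has a native or added RNA-dependent RNA polymerase (RdRP). Schizochytrium naturally lacks this silencing amplifier, which might account for the rebound.

3. For Schizochytrium without RdRP, enter the early percentage minus 20 points, so that 70% becomes 50%. For weak lines, divide by 1.2 to avoid negative entries. Both rules borrow the roughly 20% that an RdRP restores at 96 h.

4. Write "estimated" beside the entry and allow for a drop of 5–35 points. The rule has limited support, and that span is only a sensible guess.

5. Leave the field pending for other species and for lines with RdRP, because the deduction is not established for them.

6. For pending lines, or whenever the span could alter the choice of line, measure mRNA at 24, 60 and 96 h in three independent transformants. Use a parent of matching age, since normal expression can also shift.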